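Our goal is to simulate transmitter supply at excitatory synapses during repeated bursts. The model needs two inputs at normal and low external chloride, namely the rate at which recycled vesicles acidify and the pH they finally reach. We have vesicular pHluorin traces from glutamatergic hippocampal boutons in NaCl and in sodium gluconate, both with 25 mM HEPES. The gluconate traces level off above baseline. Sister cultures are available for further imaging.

The existing plateau will not enter the model as a chloride effect. Once chloride is replaced, trapped buffer influences final pH, even with HEPES matched between baths. We will first record in chloride, gluconate and methanesulfonate at both 5 and 25 mM HEPES, taking acidification rates from the decay of fluorescence protected from a poststimulus acid quench. Only effects shared by both substitutes at both concentrations will become chloride parameters. If slowing alone survives, chloride will change the rate while final pH stays fixed. Using the gluconate endpoint could predict a spurious, permanent filling deficit.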